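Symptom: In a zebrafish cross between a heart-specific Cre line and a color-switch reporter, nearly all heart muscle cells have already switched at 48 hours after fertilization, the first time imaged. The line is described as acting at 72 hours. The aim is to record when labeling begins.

Likely cause: A published date shows only that recombination had occurred by then. Mouse AMH-Cre, for example, is cited at embryonic day 14–15 but can label essentially all Sertoli cells by day 12.5.

Action: Image progressively younger embryos, alongside Cre-negative siblings, until you reach an unlabeled stage. Score the switched fraction of heart muscle cells per embryo. Report labeling onset between the last negative and first positive stages, remembering that excision precedes fluorescence. Until then, write "by 48 hours." Timing reports are mixed, and the mouse example may not transfer, so check your own line.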